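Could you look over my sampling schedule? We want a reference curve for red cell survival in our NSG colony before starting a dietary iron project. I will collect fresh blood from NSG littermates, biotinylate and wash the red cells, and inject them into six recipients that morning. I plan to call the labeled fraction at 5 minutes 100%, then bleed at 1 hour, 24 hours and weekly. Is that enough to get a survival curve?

Yes, your schedule and normalization suit this experiment. A 5-minute reference causes trouble when human cells go into NSG mice. Some are sequestered before the first bleed, and with leukocyte-enriched whole blood their apparent return pushes later values above 100%. Your donors are littermates, so you are transfusing fresh, compatible mouse red cells. These mix within minutes and should largely remain in circulation, making your first sample a sound starting point.

Give each recipient the same dose and time the first bleed consistently. Stain with fluorescent streptavidin, using blood from an untransfused mouse to set the gate. For each animal, calculate:

Survival (%) = 100 × labeled fraction at that time ÷ labeled fraction at 5 minutes.

Expect little change during the first day, followed by a gradual decline over weeks as the cells age. Keep samples to a few microliters so that bleeding does not appreciably stimulate new red cell production. Continue until the curves have fallen well below 50%, and report each mouse's crossing time along with the group curve.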